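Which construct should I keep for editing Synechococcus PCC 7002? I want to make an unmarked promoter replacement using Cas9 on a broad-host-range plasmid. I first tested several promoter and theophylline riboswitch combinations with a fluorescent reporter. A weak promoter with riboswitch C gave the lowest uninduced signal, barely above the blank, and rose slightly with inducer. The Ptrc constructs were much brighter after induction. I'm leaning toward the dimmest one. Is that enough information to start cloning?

Picking the dimmest construct would confuse low output with tight control. Your host has multiple chromosome copies, so you could get plenty of healthy transformants that never make enough Cas9 to finish the edit. Riboswitch C in particular can be weak and still leak substantially relative to its induced level.

I would start from the arrangement that works in Synechocystis: Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. It combines ample induced expression with little background. Keep the whole leader, because nobody should assume the promoter alone is responsible. The evidence covers only a few loci in that species, so test it against your alternatives as follows.

1. Give every candidate the same guide and a donor with arms of about 350 bp. Make sure the edit destroys the guide's target, and include a control that expresses no Cas9.
2. Add a curing cassette. PnrsB driving LVA-tagged MazF works with nickel in Synechocystis, whose chromosome provides the regulators. Check that it responds in your strain before relying on it.
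3. Select without inducer. Far fewer colonies than the control suggests leak.
4. Resuspend three fresh colonies individually at an OD730 of 0.2. Plate fivefold dilutions with and without theophylline, starting at 0.25 mM. Little killing suggests weak cutting or escape mutations.
5. Genotype green, unbleached survivors, allowing up to 10–14 days for growth. Count only those without the wild-type allele as edited, and restreak mixed ones on inducer.
6. Multiply the fraction surviving by the fraction edited. Keep the design with the best yield among those that transform well.
7. Cure the edited clones and confirm that the plasmid is gone.

If cutting is too strong or too weak, redesign the guide first. When its position is fixed, try LVA-tagged Cas9 for an overly strong guide. For a weak guide, try riboswitch E* with Ptrc carrying the −10 box of BBa_J23104.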